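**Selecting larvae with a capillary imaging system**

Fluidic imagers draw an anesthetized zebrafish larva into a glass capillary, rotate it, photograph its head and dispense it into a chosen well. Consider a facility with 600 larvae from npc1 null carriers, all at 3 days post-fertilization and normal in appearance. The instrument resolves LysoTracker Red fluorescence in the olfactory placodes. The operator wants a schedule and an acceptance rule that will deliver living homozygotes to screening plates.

Most operators would load the larvae straight after staining, while the signal is strongest. Unfortunately, it is then strong in siblings too, and any threshold either admits many of them or discards many mutants. The genotypes separate as the dye washes out, because mutant placodes stay bright after the others have dimmed.

1. Divide the larvae into batches that can be run quickly, and stagger their staining. Prepare known wild types with each batch.
2. Stain in 1 µM dye for one hour in the dark, and rinse three times.
3. **Incubate for two hours in dye-free egg water**, protected from light, at 28.5°C. Flushing through the tubing is no substitute.
4. Add tricaine to 0.16 mg/ml and run the wild types first. If they remain bright, extend the wait in fresh water.
5. Accept larvae well above the faded control range, then rinse them.

Acceptance far above one quarter suggests incomplete washout. Because validation is sparse, pilot waits of one, two and three hours, genotype accepted and rejected larvae, and choose by purity and recovery.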